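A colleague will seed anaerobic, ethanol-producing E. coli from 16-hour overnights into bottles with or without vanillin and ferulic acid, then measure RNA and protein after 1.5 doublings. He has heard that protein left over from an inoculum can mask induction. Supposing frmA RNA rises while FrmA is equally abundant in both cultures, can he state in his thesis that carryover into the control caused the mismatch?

He can call it the probable cause, but no more. This early, frmA transcripts do rise with little protein difference. Carryover fits well, since most proteins are lost by dilution and untreated stationary cells express frmA more strongly. Still, his overnights may stop short of that state, and FrmA could trail its transcript regardless of seeding.

He should assay both inocula and resample beyond fivefold growth. For now, he should write: "At 1.5 doublings, frmA RNA was induced without a detectable protein difference, most plausibly because the control retained FrmA from its inoculum."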